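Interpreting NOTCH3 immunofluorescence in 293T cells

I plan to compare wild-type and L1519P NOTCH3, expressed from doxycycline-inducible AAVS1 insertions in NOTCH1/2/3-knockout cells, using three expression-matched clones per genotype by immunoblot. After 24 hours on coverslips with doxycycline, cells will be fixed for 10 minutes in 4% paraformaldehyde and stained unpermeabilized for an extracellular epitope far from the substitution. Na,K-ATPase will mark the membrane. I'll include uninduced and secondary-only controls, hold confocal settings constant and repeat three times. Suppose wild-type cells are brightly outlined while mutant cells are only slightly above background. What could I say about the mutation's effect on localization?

Let's follow the receptor from synthesis to the antibody. We first need enough protein, since a poorly expressed mutant would look dim wherever it went. But we have a common insertion site and three clones per genotype matched by immunoblot. Going from bright outlines to nearly background would take a large expression deficit, which those blots would show under the same induction conditions.

Next, NOTCH3 folds in the endoplasmic reticulum, is cut by furin in the Golgi and reaches the surface as two associated pieces. L1519P lies in the region that holds them together and keeps the receptor inactive. A proline there could cause misfolding and retention, but it could also promote ectodomain shedding or rapid removal after arrival. These are real alternatives, and all leave less intact receptor on the surface, so they limit our explanation without overturning the observation.

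Finally, the antibody must bind. A distant substitution is unlikely to destroy its epitope, and any slight permeabilization by fixation would tend to add internal signal rather than erase an outline.

We can therefore say that L1519P strongly reduces steady-state cell-surface NOTCH3, as detected through its ectodomain, despite comparable total expression. We cannot yet say that it never reaches the surface or that it signals less. To locate the missing protein, we would stain permeabilized cells for both receptor ends alongside an endoplasmic reticulum marker, compare precursor and cleaved bands, and look for ectodomain in the medium.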